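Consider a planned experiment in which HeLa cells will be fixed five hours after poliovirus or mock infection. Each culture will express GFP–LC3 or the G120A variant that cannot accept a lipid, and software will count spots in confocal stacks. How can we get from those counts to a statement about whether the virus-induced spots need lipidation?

Each count combines background with induced spots, so define R = mean infected count − mean mock count, separately for every reporter and cell line.

If lipidation were essential, R would be near zero however lipidation was prevented. With poliovirus, G120A gives very few spots in wild-type HeLa cells, yet both reporters give spots in lipidation-deficient ATG5 knockouts. A small wild-type R therefore cannot establish necessity.

It follows that you need four values, from both reporters at matched expression in parental and knockout cells. If both knockout values are positive, and co-staining shows target membranes rather than p62 aggregates, conclude that lipidation is unnecessary there.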